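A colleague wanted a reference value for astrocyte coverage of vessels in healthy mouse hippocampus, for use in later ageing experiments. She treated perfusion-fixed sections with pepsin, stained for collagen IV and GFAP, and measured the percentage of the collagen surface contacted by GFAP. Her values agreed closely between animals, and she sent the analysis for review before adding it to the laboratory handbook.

Accepted as it stands, this reference value could be consistently too low. In perfusion-fixed adult rats, the most heavily GFAP-wrapped vessels often lack collagen IV staining despite pepsin, so the mask excludes them. That evidence is limited and qualitative, and she needs to check whether her mice behave similarly.

The essential addition is an independent vessel label that survives processing and continues through GFAP-dense stretches. A cold-perfused fluorescent dextran–acrylamide cast is a reasonable candidate. In mice, tomato lectin can miss over a third of vessel area, and fluorescent gelatin perfusion can reduce GFAP-positive area. Support for these choices is also thin, so she should check completeness against CD31 and compare GFAP with conventionally fixed tissue.

She should then build the surface from the new channel alone and fix a contact distance from the offset of clearly apposed processes. Coverage per mouse is 100 × surface within that distance of GFAP / total surface. Repeating the calculation on collagen-positive segments alone will estimate the bias in her original approach.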